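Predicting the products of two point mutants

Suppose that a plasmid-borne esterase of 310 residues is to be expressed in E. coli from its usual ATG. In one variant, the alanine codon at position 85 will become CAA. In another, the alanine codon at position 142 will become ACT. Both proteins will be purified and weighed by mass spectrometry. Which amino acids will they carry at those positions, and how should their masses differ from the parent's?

Look up each triplet in the standard genetic code. CAA specifies glutamine and ACT specifies threonine, so the variants are A85Q and A142T.

These triplets need more thought when they replace a start codon. Initiation strength relative to ATG varies among plasmid-borne reporters in E. coli. CAA, for instance, yields no detectable GFP but outperforms GTG in lacZ behind the same upstream sequence. A table of start strengths therefore has to be verified on the gene being tuned.

Positions 85 and 142, however, lie well inside the reading frame. A ribosome reaching them is already elongating, and the amino acid it adds does not depend on how well that triplet would serve as a start. No comparison of start codons is needed.

To obtain each mass shift, subtract the average residue mass of alanine from that of its replacement. Glutamine gives 128.13 − 71.08 = 57.05 Da, and threonine gives 101.10 − 71.08 = 30.02 Da. Order the variants as designed, and look for proteins about 57 and 30 Da heavier than the parent.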